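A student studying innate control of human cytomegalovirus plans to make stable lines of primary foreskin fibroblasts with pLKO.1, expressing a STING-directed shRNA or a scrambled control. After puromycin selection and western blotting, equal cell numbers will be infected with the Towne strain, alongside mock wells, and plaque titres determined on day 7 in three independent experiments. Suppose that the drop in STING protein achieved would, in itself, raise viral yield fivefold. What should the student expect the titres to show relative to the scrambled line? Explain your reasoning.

The design uses a single hairpin, and a scrambled control has a different seed sequence, so it does not reproduce any unintended silencing by the STING shRNA. The question is whether that silencing is likely to be large enough to alter the prediction.

Partial matches usually lower individual transcripts only modestly, often by less than twofold. To erase a fivefold gain, the hairpin would have to hit something that limits cytomegalovirus replication, in the right direction, and cut yield by about 80%. Nothing here, such as poor growth of the knockdown line, suggests that. Both lines also share lentiviral transduction, hairpin expression and puromycin selection, and equal cell numbers are infected. Off-target effects might shift the ratio somewhat, but they are unlikely to overturn it.

The student should therefore expect day 7 titres roughly fivefold higher in the STING knockdown line, or about 0.7 log10 above the scrambled line. In fibroblasts, cGAS detects viral DNA and signals through STING, TBK1 and IRF3 to induce interferon beta and antiviral genes. With less STING, this response is weaker, so infected cells release more virus and their neighbours are less well protected.

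Mock wells should give no plaques. Plaque titres commonly vary by around twofold, so the three experiments will not give identical ratios, but the knockdown line should be consistently higher.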